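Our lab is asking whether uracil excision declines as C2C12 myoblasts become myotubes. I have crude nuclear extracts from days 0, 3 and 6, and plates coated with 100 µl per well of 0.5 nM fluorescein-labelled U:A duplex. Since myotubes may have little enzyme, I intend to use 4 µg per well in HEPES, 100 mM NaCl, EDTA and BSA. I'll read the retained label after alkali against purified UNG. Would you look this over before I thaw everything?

Put herring sperm DNA at a final 1 µg/ml in the mix for both extracts and standards. As written, your assay could show almost nothing on all three days. With so little DNA present, other nuclear proteins appear to occupy the duplex and shut UNG out. Activity tends to be faint even at low loads and worsens past roughly 0.5 µg, despite salt and BSA. Competitor should make it rise in proportion to extract.

Use the first plate for 0.5, 1, 2 and 4 µg from each day. Fit the UNG wells to y = A·exp(−Bx) + C, then turn signals away from the plateau into activities with x = −ln[(y − C)/A]/B. Compare days where activity per microgram is constant.

The threshold may differ in muscle cells, so also chase some 4 µg wells with excess UNG before the alkali. Poorer cleavage than with UNG alone calls for a competitor titration. Include lesion-free and uracil glycosylase inhibitor controls for specificity. If the myotubes are weak but proportional, move all three days to U:G, which reacts roughly fivefold faster.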